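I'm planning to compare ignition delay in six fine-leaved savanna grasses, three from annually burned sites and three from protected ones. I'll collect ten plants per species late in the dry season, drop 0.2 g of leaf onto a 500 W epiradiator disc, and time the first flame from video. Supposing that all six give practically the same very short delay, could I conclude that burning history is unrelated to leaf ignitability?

Ask where on your scale that agreement would lie. Values bunched at the smallest interval a method can resolve are open to two readings: the samples are alike, or the test pushes them all so hard that none has time to lag behind. Adding samples cannot separate those readings, because each new one meets the same limit.

In your design, that smallest interval is the time it takes the leaves to land and your hand to withdraw. Thin blades on the disc can be alight by then. You could therefore dismiss a real difference between the sites, with ten plants per species making the dismissal look convincing. A faster camera is unlikely to help, since placement itself has no sharp instant.

So no, that result wouldn't support your conclusion. Direct contact at 500 W can leave fine grasses with no measurable delay. Support 2-cm leaf segments on 2-mm wire mesh about 1 cm above the disc, aiming for 370–400 °C at the empty mesh. Delays there are typically around 1–4 s, but treat the settings as a starting point for your own apparatus. Confirm that your thinnest, driest leaves take clearly longer to ignite than to place, and that your thickest, wettest ones still flame. Fix the height, and only then compare the sites.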